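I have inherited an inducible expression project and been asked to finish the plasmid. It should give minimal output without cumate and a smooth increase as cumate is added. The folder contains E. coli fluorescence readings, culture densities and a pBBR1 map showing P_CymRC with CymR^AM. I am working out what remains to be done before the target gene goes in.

Simply adjusting doses won't lower expression at zero cumate, so I should start with the repressor. Its evolved substitutions, S110G and A171V, make this kind of plasmid leakier and shorten its graded range. I'll return both positions to wild type, Ser110 and Ala171, while holding on to P_CymRC and the codon-optimized gene. That should shut off better than either the inherited or the canonical design. The evidence is narrow, so I'll titrate all three on one backbone and check their off states by blot and a sensitive enzyme assay.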